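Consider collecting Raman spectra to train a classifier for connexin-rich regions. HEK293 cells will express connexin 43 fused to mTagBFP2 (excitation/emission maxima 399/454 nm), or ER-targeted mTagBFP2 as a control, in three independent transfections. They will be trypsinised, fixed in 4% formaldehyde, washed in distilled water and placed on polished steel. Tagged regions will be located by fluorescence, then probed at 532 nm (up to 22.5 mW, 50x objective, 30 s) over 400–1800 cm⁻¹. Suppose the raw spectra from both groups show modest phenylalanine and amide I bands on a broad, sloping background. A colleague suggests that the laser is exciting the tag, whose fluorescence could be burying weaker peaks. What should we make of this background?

I would start with whether the tag can absorb this light. mTagBFP2 is excited maximally at 399 nm, and 532 nm lies far beyond its absorption band, even well beyond its emission peak. The recorded shifts correspond to about 544–588 nm. The tag's emission tail could reach that region, but only if something excited it. Two-photon absorption should be negligible with a continuous laser at 22.5 mW. Fluorescence is so much stronger than Raman scattering that I wouldn't ignore a trace of green-absorbing, altered protein, but I see no reason to expect it to dominate. Finding the background in both groups doesn't settle this, since both carry the tag.

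There are more ordinary sources. Cells contain flavins and oxidised material that fluoresce weakly under green light, aldehyde fixation can add to this, and the optics and surface residues contribute some background too. A broad slope beneath visible phenylalanine and amide I bands is what I would expect from fixed cells at 532 nm, with or without a blue protein.

Could that background still hide weak peaks? Its smooth shape can be subtracted, but its shot noise remains, so the faintest bands may be lost. The visible protein bands suggest that the spectra are usable. My concern for the classifier is that it could learn baseline differences between ER and connexin-rich regions, or between preparations, so those should be removed before training.

I would read this as ordinary cellular and fixation-related autofluorescence, with some instrumental background, and keep the tag and laser. I would apply the same baseline correction and normalisation to both groups and check that classification rests on Raman bands. Untransfected cells prepared identically would answer the colleague directly, and I expect them to show much the same slope.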